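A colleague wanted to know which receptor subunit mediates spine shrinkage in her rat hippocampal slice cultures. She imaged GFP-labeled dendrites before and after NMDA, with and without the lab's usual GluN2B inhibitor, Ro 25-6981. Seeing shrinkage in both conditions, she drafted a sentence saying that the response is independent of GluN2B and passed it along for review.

The draft's conclusion does not follow. In acute slices from young mice, shrinkage depends on agonist engaging GluN2B yet needs no ion flow. Ro 25-6981 attaches to the amino-terminal domain and allows that engagement, so shrinkage survives even a halving of NMDA receptor current. Her cultures could therefore depend on GluN2B and look exactly as they do.

She should repeat the experiment with a glutamate-site competitor, giving 2 µM conantokin-G for 40 minutes before acquisition and throughout it, alongside vehicle controls. She should collect half an hour of baseline, apply her established NMDA dose, and compare relative volumes 50–60 minutes later, pooling cultures from each rat into one replicate. Substantial protection would point to GluN2B. If there is none, she should verify that the peptide suppresses isolated NMDA receptor responses.

These conditions come from acute mouse tissue and need checking in rat cultures. D-APV should stop shrinkage, while MK-801 should spare it. If MK-801 also stops it, her preparation probably requires ion flow, and her original experiment may be informative after all.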